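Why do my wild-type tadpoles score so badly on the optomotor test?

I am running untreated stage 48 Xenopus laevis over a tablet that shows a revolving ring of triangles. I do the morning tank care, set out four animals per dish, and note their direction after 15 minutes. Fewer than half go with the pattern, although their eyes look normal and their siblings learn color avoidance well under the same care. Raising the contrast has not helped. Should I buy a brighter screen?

Before buying anything, count how many are simply motionless. If morning care includes feeding, you are testing full tadpoles, which often swim too little to show a direction.

The share you see following equals the share that can be scored times the share of those that follow. Suppose only half can be scored. Even with flawless tracking, you cannot exceed 50%, which is uncomfortably near what blind animals reach by circling randomly.

Put every group into fresh medium 24 hours before the next run, so that nothing remains to filter. Skip all meals, including that morning's, and keep food out of the dishes. Score at 15 minutes, reverse the ring, score after another 15, and average the two fractions. Then feed them straight away.

The siblings' success fits this explanation. Avoidance learning needs food before and during training, so the same care can suit that task and spoil this one.

The one-day figure is bench experience, and the size of the benefit is unknown. Check in a small batch that most swim and stay well.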